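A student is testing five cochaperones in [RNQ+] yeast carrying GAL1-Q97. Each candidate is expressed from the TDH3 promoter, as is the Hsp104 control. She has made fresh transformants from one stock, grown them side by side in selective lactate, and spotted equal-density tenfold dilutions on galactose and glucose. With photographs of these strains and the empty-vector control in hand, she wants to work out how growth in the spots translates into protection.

A spot receiving N viable cells contains about Np growing founders, where p is the probability that a cell withstands Q97 induction. Glucose represses Q97, so that plate checks N. At equal N, growth extending one tenfold dilution further on galactose implies roughly tenfold higher p.

Now consider how much suppressor is present when aggregation begins. If candidate and Q97 both depend on GAL promoters, they start accumulating together, and aggregation can outrun protection. Then p can be small even for a real suppressor, giving scattered colonies, and an overnight galactose preculture helps reveal rescue.

Here the candidates are driven by TDH3, which is constitutive. Their proteins were being made throughout growth in lactate, before any Q97 appeared. There is no race between two inductions, and the direct spots answer her question.

She should check for comparable loading on glucose, confirm that Hsp104 rescues, and score each candidate against empty vector on galactose across independent transformants. She can then confirm hits by retransformation and verify that they still express Q97.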